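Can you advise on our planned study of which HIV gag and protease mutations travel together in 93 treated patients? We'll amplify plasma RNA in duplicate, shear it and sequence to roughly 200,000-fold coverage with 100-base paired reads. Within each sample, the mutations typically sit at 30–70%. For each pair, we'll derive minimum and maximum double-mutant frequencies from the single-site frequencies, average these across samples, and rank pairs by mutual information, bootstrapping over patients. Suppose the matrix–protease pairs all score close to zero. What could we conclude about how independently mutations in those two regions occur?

Let's draw matrix at one end of gag and protease beyond the other, more than a kilobase away. Our short sheared fragments won't span both, so we know how common each mutation is without seeing whether they share a genome.

Can the bounds fill that gap? For frequencies p and q, the double mutant lies between the larger of zero and p + q − 1, and the smaller of p and q. That interval is tight when either mutation is nearly absent or fixed. But put both at 50%, and it runs from zero to 50%. The mutations could exclude each other, always travel together, or be independent at 25%, and our data would look identical. Throughout the 30–70% range, the interval is 30 to 50 percentage points wide.

Now we score it. In our example the midpoint is exactly the independence value, giving zero mutual information, although either extreme would give a full bit. Taking the least association compatible with the bounds also gives zero. More depth cannot narrow this ambiguity, and bootstrapping could simply put a tight interval around an uninformative score. Averaging can reveal mutations whose frequencies rise and fall together across patients, but cannot recover their linkage within each patient.

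We therefore couldn't conclude that matrix and protease mutations occur independently. At most, we would have found little covariation in their frequencies across patients, with strong linkage on individual genomes still possible. We should report the mutual information range allowed by the bounds, and measure linkage directly using single-genome sequencing or molecularly tagged long reads spanning matrix through protease, controlling for PCR recombination.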